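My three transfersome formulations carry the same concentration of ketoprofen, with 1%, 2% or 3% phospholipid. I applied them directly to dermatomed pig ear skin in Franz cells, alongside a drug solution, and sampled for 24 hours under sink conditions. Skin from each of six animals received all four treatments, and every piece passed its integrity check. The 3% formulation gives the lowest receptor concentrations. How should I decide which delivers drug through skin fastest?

Use the ordinary permeation analysis. A slow, lipid-rich formulation deserves suspicion when release is measured through a synthetic filter, because vesicles may associate with the filter and distort the ranking. In that setting you would compare rate, lag and retention on different filters for every formulation. Your formulations sit directly on skin, which is the barrier you want to study. Their interactions with it are part of the answer, and there is no filter to qualify.

For each cell, calculate cumulative permeation per unit area, correcting for drug removed in earlier samples. Plot it against time and fit the steady-state portion. The slope is the flux, and the intercept on the time axis is the lag.

Compare fluxes with animal as a blocking factor, and give confidence intervals for the differences between treatments, including the solution. Choose the formulation with the highest flux if its advantage is clear. If the 3% formulation remains lowest, report that it delivers ketoprofen through pig skin more slowly under these conditions.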